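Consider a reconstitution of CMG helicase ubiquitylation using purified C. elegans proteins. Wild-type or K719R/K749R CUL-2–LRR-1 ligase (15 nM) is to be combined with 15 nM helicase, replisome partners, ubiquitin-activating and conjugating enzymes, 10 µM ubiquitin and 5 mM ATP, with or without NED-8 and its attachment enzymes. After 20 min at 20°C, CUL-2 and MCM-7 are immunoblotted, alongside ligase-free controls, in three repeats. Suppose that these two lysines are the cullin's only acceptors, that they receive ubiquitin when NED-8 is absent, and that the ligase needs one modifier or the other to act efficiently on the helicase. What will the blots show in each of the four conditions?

Omitting NED-8 does not leave wild-type CUL-2 unmodified, because ubiquitin takes its place. Only the double mutant lacks both modifiers. Could its substitutions also damage the ligase itself? Lysine-to-arginine changes preserve charge, and these acceptors are exposed side chains, so misfolding is unlikely. The mutant is already expected to work poorly without a modifier, so additional damage would not change the predicted pattern.

Wild-type ligase with NED-8 will show a CUL-2 band shifted by roughly 8–9 kDa, possibly with a second modified band, and a strong ladder or smear of ubiquitylated MCM-7. Wild-type ligase without NED-8 will also show shifted CUL-2, now carrying ubiquitin and possibly forming a ladder, and MCM-7 will again be efficiently ubiquitylated.

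The mutant with NED-8 will show unshifted CUL-2 and little MCM-7 ubiquitylation. The mutant without NED-8 will look the same, with most MCM-7 remaining at its unmodified position, as in the ligase-free controls. Efficient helicase ubiquitylation will thus track cullin modification, whichever modifier supplies it.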